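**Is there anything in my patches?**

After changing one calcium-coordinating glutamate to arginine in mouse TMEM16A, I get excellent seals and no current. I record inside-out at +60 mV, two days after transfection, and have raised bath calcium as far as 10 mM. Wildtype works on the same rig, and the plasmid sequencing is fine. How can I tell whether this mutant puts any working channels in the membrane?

Try ending your calcium series with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES (pH 7.2, no chelators). Cadmium looks unpromising on wildtype, with an EC50 around 1 mM versus calcium's 1 µM, but that ranking does not carry over to damaged sites. You want whichever activator the mutation hurts least. Cadmium can work where 10 mM calcium or strontium fails, and you need not introduce a cysteine. Current that washes away and never appears in untransfected patches indicates working channels. Getting none does not prove their absence.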